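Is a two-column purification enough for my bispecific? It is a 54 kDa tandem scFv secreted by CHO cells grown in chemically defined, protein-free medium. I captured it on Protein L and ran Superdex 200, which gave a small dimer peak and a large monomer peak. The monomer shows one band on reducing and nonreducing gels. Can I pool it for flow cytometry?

Yes, go ahead. Those two columns can fall short when the starting material contains bovine plasma or serum. Bovine IgG, albumin–product complexes and kappa chains can then survive Protein L capture, with the kappa chains hiding under the monomer peak. That calls for checking individual fractions and, if IgG is present, removing it on Protein G.

Your cells grew in protein-free medium, which supplies none of these contaminants, so another column would only cost product. Pool the central monomer fractions, leave out the dimer shoulder, measure the concentration and titrate on your cells.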